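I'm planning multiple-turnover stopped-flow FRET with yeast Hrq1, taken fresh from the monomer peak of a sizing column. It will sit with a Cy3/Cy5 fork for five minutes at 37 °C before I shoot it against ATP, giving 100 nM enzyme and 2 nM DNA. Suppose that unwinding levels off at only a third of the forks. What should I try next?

Most people would suspect aggregates, but a fresh monomer fraction makes those unlikely. I would look at the five minutes that your enzyme spends with one substrate and without the other. What a protein meets before a reaction can affect how it performs afterwards, and a protocol that always gives it the same history can't reveal that.

Your enzyme waits with DNA, and for Hrq1 this happens to be the poorer start. A fork that levels off near 30% can reach about 70% when the enzyme waits with ATP, even with purified monomer. Nobody knows why, but you could easily mistake the shortfall for reannealing or a weak motor.

So compare mixing orders next. Incubate Hrq1 with ATP and magnesium for the same five minutes, start with the fork, and run your original order alongside. Match all final concentrations, using 2 mM ATP and 10 mM magnesium, and compare total amplitudes and rates. Turn to reannealing, inactivation and ATP depletion if the two orders agree.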